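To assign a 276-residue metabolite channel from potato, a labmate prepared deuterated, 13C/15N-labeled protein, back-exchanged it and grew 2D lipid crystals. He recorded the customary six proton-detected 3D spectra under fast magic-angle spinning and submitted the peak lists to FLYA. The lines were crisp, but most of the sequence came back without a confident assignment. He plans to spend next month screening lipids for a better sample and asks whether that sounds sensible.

The sample is probably fine. These six spectra group carbons only by their amide peak, and among 276 residues too many amides coincide. Automation can stall near one quarter even with crisp lines.

He should spend the month on a pair worth scheduling from the start at this size. Sensitivity permitting, that means 4D (H)COCANH with (H)(CO)CACONH, which records CO and CA together. The alternative is 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which identifies neighboring nitrogens. Coverage may reach about half and then flatten. That estimate is tentative, so he should compare FLYA runs with and without the new lists.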